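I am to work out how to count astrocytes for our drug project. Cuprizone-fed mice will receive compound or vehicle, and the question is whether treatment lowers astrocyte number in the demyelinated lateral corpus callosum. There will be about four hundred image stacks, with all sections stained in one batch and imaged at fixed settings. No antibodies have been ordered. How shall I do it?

Batch variation is the first thing anyone will ask about, but a single staining run takes care of it.

What bothers me more is that whichever antibody I buy will become my definition of the cell. A reagent recognises one feature, and anything that lacks or sheds that feature looks as if it has gone. I remember that antithrombin can stop binding to knockout cells that still carry most of their 3-O-sulfated heparan sulfate, because it recognises only a few arrangements of that sugar modification.

With so many stacks I'd love to use S100B and its solid nuclei. But its near-complete coverage at the midline doesn't extend laterally, where perhaps a third of GFAP-positive cells can lack it. My counts would run low, and if the drug shifted cells towards that type, I would announce a loss that never occurred. I can't apply a correction, since the estimate is thinly based and says nothing about our compound.

So coverage comes first, and GFAP is my starting choice. I'll co-stain spare sections from both arms for GFAP, S100B, SOX10 and DAPI, at a fixed lateral position. I want a marker that captures a high, similar share of the labelled SOX10-negative cells in each arm. If GFAP won't score reliably by machine, I'll count by hand. The drug might also dampen GFAP, so I'll validate ALDH1L1 here and use it to confirm any fall.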